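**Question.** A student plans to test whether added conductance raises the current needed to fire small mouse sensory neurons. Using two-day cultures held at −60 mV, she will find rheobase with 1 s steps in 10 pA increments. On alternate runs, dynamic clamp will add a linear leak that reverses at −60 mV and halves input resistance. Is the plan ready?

**Model answer.** A single, readily triggered outcome can conceal a partial loss when what remains still suffices. In yeast, a large excess of glucose kills even mutants that resist a smaller dose, possibly by bypassing their missing death pathways. Steps can similarly conceal reduced excitability after prolonged depolarization, probably by firing the cell before its remaining sodium channels inactivate.

Such masking requires a change that spare capacity can absorb. Here the sodium channels are unaltered, and the leak directly diverts the injected current being measured. By Ohm's law, halving resistance roughly doubles the current needed for a given depolarization, so step rheobase will register it.

The plan is ready. She should run the steps and compare rheobase within each cell, with the leak on and off.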